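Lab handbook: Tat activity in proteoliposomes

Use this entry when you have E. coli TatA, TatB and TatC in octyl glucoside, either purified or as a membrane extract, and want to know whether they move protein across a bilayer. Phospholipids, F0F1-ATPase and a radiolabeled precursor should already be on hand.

1. Form TatABC/F0F1 proteoliposomes by removing the detergent. These will be essentially inactive, because even extracts of active membranes contribute too little of the required glycolipid MPIase.
2. Prepare donor liposomes with purified E. coli MPIase and dioleoylglycerol, each at 25% of phospholipid. Dioleoylglycerol stabilizes the proton motive force.
3. Combine proteoliposomes and donors 4:1 by phospholipid, giving about 5% each.
4. Freeze, thaw and sonicate three times to fuse them, then extrude.
5. Assay with ATP and count proteinase K-protected protein, including full-length precursor, because signal cleavage may be absent.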